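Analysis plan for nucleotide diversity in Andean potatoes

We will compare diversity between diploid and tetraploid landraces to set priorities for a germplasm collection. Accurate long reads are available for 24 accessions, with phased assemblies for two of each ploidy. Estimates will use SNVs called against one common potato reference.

Unchecked estimates could overstate diversity: reads from sequence the reference lacks align confidently within trusted regions, harming calls more than polyploidy does. We will therefore simulate 10-fold and 30-fold reads from each assembly, score against assembly-derived truth, and repeat using only reads with most bases originating in one-to-one regions. If precision recovers and depth ceases to hurt, we will evaluate closer references before estimating diversity. Minimap2 will be primary, since Winnowmap2, its equal in humans, probably yields lower F1 here. Because evidence is slight, we will measure both.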